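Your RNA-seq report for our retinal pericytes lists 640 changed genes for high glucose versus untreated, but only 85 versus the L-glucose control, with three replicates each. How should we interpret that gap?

The likeliest explanation is that L-glucose reproduces much of the response. That may come from the added osmotic load, but L-glucose also shares glucose's chemical reactivity, so using it as the only control can subtract real glucose effects. The 640 genes reflect the total effect of adding glucose, while the 85 are your best candidates for effects specific to D-glucose.

The gap also does not mean that the other 555 or so are all shared. With three replicates, many real changes sit near the significance cutoff, so a small shift in the same direction with L-glucose, or one noisy replicate, can shorten the list sharply.

The existing data can help show how much is shared. First check the PCA for an outlying L-glucose sample or grouping by batch. Then run L-glucose versus untreated, and plot those fold changes against high glucose versus untreated for the 640 genes. Points near the diagonal indicate a shared response, whereas L-glucose changes near zero suggest effects specific to D-glucose that missed the cutoff. Expect some correlation simply from the shared reference. Also confirm that untreated cells had the same medium changes, since handling differences would look like a shared response.

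Report both comparisons, and run pathway enrichment on their full ranked gene lists, which is more sensitive than using only the significant genes. To follow up, test a few shared and specific genes by qPCR in fresh cultures, adding an equimolar mannitol group as a nonreducing osmotic control. If it reproduces the shared changes, you can reasonably call them osmotic. If both glucoses differ from mannitol while it stays near untreated, that favors a glucose effect independent of metabolism. Until then, the cause of the shared changes in your pericytes is unresolved.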